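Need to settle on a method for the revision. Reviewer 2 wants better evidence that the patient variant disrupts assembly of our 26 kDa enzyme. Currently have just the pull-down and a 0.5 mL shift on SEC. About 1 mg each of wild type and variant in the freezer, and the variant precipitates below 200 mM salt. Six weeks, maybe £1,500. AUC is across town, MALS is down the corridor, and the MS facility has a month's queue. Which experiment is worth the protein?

I'd use SEC-MALS. It gives mass independently of shape, which your SEC shift can't, and it tolerates high salt.

1. Check both sequences for cysteines and run a gel with and without reductant, since disulfides can alter assembly. If linked dimers appear, compare masses with and without DTT.
2. Equilibrate an analytical Superdex 200 Increase overnight in filtered buffer with 300 mM NaCl, and check the setup with BSA.
3. Spin both proteins, then inject 100 µL each at 2, 0.7 and 0.2 mg/mL, since weakened assembly may only show on dilution. That uses about 0.3 mg of each.
4. Repeat the most informative concentration, and report masses across each peak against the 26 kDa monomer, stating concentration, buffer and redox state.

MALS averages unresolved species, so if masses are intermediate or peaks overlap, spend the remainder on sedimentation velocity AUC, which better characterises an equilibrium. Pencil in a week three slot now. Skip native MS, given the queue and the risky buffer exchange.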